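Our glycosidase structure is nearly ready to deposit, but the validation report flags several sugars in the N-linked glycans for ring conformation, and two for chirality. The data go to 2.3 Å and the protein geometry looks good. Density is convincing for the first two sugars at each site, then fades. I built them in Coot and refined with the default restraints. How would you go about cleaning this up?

I'd trim the glycans to the convincing density, rebuild the flagged sugars that remain, and refine with tighter ring restraints. At 2.3 Å the data often can't hold a ring in shape under default restraints, so these are probably modelling errors.

Run Privateer first to get each sugar's conformation, anomer and density correlation. Remove unsupported outer residues, treating a correlation below about 0.7 to 0.8 as a reason to look closely. Two good sugars per site is a perfectly respectable model.

For the chirality outliers, check residue codes and links. Both core GlcNAcs should be NAG, the first mannose BMA and its two branches MAN. A flag at C1 usually means the wrong anomer or link definition. Delete and rebuild those residues with Coot's carbohydrate module, since refinement rarely repairs them, and check that no extra O1 remains at a linkage.

Then refine with Privateer's unimodal torsion restraints, making sure your program actually applies them. GlcNAc and mannose should settle into 4C1 chairs, whereas any core fucose is normally 1C4. If the first NAG stays strained, check for a flipped Asn side chain or a ring built upside down.

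Finish by rerunning Privateer and the wwPDB validation. Judge any sugar in the active site separately against an omit map, because glycosidases can distort their substrates for real.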